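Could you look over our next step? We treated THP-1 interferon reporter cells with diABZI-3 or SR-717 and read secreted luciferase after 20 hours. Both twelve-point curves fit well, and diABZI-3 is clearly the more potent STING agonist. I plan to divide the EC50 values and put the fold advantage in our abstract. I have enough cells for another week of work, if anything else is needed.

With an accumulating reporter, a slower agonist's EC50 can keep falling after a faster one's settles, so your gap could change tenfold or more with readout time. Spend the week on independent repeats of full curves at 8, 20 and 24 hours, with dilutions allowing a 100-fold shift. Calculate the EC50 ratio at each time and test whether its logarithm changes. Compare onset by following normalized phospho-STING for several hours at each compound's 20-hour EC80. If the ratio moves, give each value with its time in the abstract, treating none as definitive.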